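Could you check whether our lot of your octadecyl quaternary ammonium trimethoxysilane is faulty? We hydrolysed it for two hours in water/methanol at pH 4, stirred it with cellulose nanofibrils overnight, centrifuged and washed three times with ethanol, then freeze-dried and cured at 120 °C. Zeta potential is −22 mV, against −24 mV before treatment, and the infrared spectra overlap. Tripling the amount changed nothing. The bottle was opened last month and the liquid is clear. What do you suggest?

These results can't confirm a faulty lot. My first suspicion is pH 4, where this silane probably condenses too slowly to become fixed, so ethanol removes it before the cure at either dose.

1. Repeat a small batch at pH 8, adjusted with dilute sodium hydroxide. Hydrolyse for two hours, add the fibrils, recheck the pH and stir for 24 hours at room temperature in roughly 2:1 water/methanol. Wash, freeze-dry and cure as before. Expect some silane aggregates, so check redispersion under a microscope.
2. Alternatively, keep pH 4 and split a batch after centrifuging. Process half as before. Freeze-dry the other half unwashed, cure at 110 to 120 °C for one to two hours, and only then wash with ethanol. On this route, shorten hydrolysis to 15 to 30 minutes if cloudiness suggests self-condensation.
3. Compare zeta potentials at the same pH in 1 mM salt, and look for alkyl bands near 2920 and 2850 cm⁻¹. A positive potential and stronger bands after ethanol washing confirm retention, though not covalent grafting.
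4. Measure a little unwashed suspension too. If it has barely shifted, check the dose against the active content, since this silane is usually sold as a solution. The pH 8 recipe uses a large excess, about 60 mmol per gram of dry cellulose, and lower doses need testing.
5. Test the bottle separately by dipping clean cotton in a 1% active solution, curing and washing. Bromophenol blue should leave a blue stain that resists rinsing, unlike on untreated cotton.

A clear liquid is reassuring, though not proof. If the cotton test fails, send us the lot number and results to request a lot investigation or replacement.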